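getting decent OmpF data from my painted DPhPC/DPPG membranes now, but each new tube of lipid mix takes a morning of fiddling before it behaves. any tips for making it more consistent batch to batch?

The DPPG is the likely culprit, and I'd swap it for diphytanoyl PG (DPhPG). DPPG melts at about 41 °C and dissolves poorly in decane, so each tube probably delivers a different amount to the membrane. DPhPG has the same charge and stays fluid. DOPG also works, though it needs protecting from oxidation.

Whichever you use, a fixed routine helps:

- Let stocks reach room temperature before opening, and measure them with glass syringes. If the PG stock is cloudy, add some methanol and a trace of water, then warm it until clear.
- Make one master mix and split it into glass vials with PTFE-lined caps, about 1 mg each.
- Dry under nitrogen, then under vacuum for at least an hour, since leftover solvent makes membranes unpredictable. Store under argon at -20 °C.
- Dissolve one vial each day at a fixed concentration, say 20 mg/mL in decane, and keep it capped.
- Pre-paint a clean, dry aperture with the same amount each time and let it dry for ten minutes. Some of your morning's fiddling may simply be conditioning the hole.

For a quick diagnosis, hold a troublesome tube up to the light, then warm it to 45 to 50 °C. Haze that clears, followed by easier painting, points to DPPG solubility. If plain DPhPC misbehaves too, look at the cup cleaning or the decane instead.

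If you need DPPG specifically, say for its chain packing, don't count on warming to keep it dissolved. Try delivering it from water: suspend the lipids at 30 mM total and vacuum dry 5 µL over the aperture for an hour. Fill the cup, press on its top to unplug the hole, fill the other side and reseal with a brush dipped in plain decane. This works for DPPS but needs checking for DPPG, so compare nonactin surface potentials with a DPhPG control made the same way. Folded bilayers are the established choice when the exact PG content matters.

Before adding OmpF, check that each batch gives your usual capacitance and a quiet baseline at 100 to 150 mV. If you switch lipids or methods, repeat one existing condition at 100 mM KCl or below, where surface charge shows most clearly, before pooling data. Your old membranes may have held less PG than intended.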